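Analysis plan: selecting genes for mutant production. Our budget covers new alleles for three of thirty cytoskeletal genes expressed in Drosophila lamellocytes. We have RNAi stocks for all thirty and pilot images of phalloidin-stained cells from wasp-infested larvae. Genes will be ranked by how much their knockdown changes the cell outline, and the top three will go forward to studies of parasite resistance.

Each outline reflects the protein left in a cell that formed within about two days. A late, weak driver such as atilla-Gal4 may leave enough protein to preserve shape, pushing an important gene down our ranking.

We will therefore rank only crosses made with Tep4-Gal4. Although known as a progenitor driver, it is also active in lamellocytes, where it is stronger than atilla-Gal4.

A batch will qualify when frl RNAi produces stellate cells and luciferase RNAi does not. WAVE and Arp2/3 cannot serve this purpose, because lamellocytes look normal without them.

We will measure area and circularity (4π × area / perimeter²) in Atilla-positive cells, exclude prepupae, and require agreement between two RNAi lines. A gene will count as negative only if its protein largely disappears from lamellocytes while persisting in adjacent plasmatocytes. Otherwise it remains unresolved, since depletion is established only for Frl and WAVE.

Crosses yielding few lamellocytes will be repeated with a later driver. Conclusions about resistance will await encapsulation assays.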